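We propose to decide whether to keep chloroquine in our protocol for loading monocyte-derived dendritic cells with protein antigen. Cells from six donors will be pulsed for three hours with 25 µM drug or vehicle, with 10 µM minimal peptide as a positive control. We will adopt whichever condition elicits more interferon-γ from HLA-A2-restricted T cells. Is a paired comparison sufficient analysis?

**Review.** A control driven this hard can remain at its maximum while the cells lose capacity. Indeed, this chloroquine treatment can reduce surface HLA-A2 without reducing peptide responses, probably because the T cells are saturated. That misleads when a normal control is used to pin a weaker antigen response on processing.

The authors draw no such inference. They want the better-stimulating preparation, and any HLA-A2 loss is a real cost of the drug, already counted in their endpoint. Their choice would be the same whatever the mechanism. I support the paired analysis as proposed, reporting the drug-to-vehicle ratio across donors with its confidence interval.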